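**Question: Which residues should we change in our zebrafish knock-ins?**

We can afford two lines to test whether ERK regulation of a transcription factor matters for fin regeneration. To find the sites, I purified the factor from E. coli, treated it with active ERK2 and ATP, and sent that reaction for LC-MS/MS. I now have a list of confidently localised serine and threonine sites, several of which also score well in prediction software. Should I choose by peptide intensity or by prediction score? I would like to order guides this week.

**Best answer**

Hold the order until you have mapped untreated and ERK2-treated protein from one preparation side by side. A transcription factor can pick up phosphate from E. coli's own kinases, so your list may mix bacterial sites with ERK2 sites. Neither intensity nor prediction separates them.

Search both samples for serine, threonine and tyrosine phosphorylation. Divide each phosphopeptide's signal by the amount of factor, then subtract the untreated value from the treated value. Shortlist sites that reproducibly appear or rise only with ATP and active ERK2. Regions without coverage remain undecided.

Next, mutate those sites in the recombinant protein and assay it with gamma-labelled radioactive ATP, which reports only fresh phosphate. Spend your two lines on sites whose mutation lowers labelling, ideally after detecting them in fin tissue. Fish may never use a bacterial site.

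Pretreating with phosphatase will not spare you the comparison, since phosphate can survive it. Evidence for this problem is limited, and your untreated sample may prove clean, in which case normal controls suffice.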